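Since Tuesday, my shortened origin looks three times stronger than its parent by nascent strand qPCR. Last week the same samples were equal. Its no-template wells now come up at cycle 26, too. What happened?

Almost certainly, the shortened origin's assay has become contaminated, most likely with its own PCR product or the plasmid carrying that construct. The samples haven't changed, and a blank at cycle 26 can represent enough template to swamp a nascent strand signal. Set aside that assay's results from Tuesday onwards. Last week's stand if their blanks were clean.

There are three possibilities, in this order:

1. A reagent has picked up template. Suspect that assay's primer dilution first, especially if the other assays share its water and mix and still have clean blanks. Replacing it should cure the problem.
2. The pipettes or bench are contaminated, perhaps from opening a plate, running a gel or doing a miniprep around Monday. Clean surfaces with fresh 10% bleach followed by water, clean the pipette barrels, and use filter tips.
3. A new primer dilution or mix is producing primer dimers, if you use SYBR. Remake the primers at the right concentration, usually 200 to 300 nM, and check that the cycling programme hasn't changed.

Look at the existing melt curves first. A blank peak matching the real product means contamination, while a different, usually lower, peak suggests dimers. Check the Cqs too. If reagent contamination explains the whole threefold rise, your samples should now come up at about 25.4, having been near 27 last week.

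Next, run one plate of triplicate blanks comparing old reagents with all-fresh ones, set up on a clean bench with borrowed pipettes. If fresh primer dilutions still amplify, reorder the stocks. Once blanks are negative, or at least five cycles later than your weakest sample, rerun both origins, preferably from untouched aliquots. If the threefold difference persists only in the working tubes, those have been contaminated too.

Don't try to rescue the numbers by subtracting the blank. For future runs, keep single-use primer aliquots away from plasmids and opened plates. A dUTP/UNG mix also helps, though only against products made with dUTP.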